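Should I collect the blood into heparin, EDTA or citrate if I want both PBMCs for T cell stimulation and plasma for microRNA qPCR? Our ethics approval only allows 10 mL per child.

Use EDTA, and take both plasma and PBMCs from the same tube. Heparin inhibits reverse transcription and PCR and carries through RNA extraction, whereas T cells from EDTA blood respond well once washed and returned to calcium-containing medium.

1. Collect into K2EDTA, keep at room temperature and process within two hours if possible, with similar timing for every child.
2. Spin at about 1,200 g for 10 minutes with a low brake, and take the plasma, staying 5 mm above the buffy coat.
3. Spin that plasma twice at 2,500 g for 15 minutes to remove platelets, which are rich in microRNA. Freeze 250 µL aliquots at -80°C.
4. Dilute the remaining cells with PBS to twice the original blood volume, layer over Ficoll and spin at 400 g for 30 minutes without the brake.
5. Wash the PBMCs twice, then stimulate or cryopreserve. Rest thawed cells overnight before stimulation.

Expect about 3 to 4 mL of plasma and 10 to 20 million PBMCs. Haemolysis is common in paediatric draws and raises miR-16 and miR-451a, so record plasma absorbance at 414 nm.

If the cells must wait overnight, split the draw into 8 mL heparin for PBMCs and 2 mL EDTA for plasma, spinning the latter promptly. Citrate also works for both, but dilutes the plasma.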